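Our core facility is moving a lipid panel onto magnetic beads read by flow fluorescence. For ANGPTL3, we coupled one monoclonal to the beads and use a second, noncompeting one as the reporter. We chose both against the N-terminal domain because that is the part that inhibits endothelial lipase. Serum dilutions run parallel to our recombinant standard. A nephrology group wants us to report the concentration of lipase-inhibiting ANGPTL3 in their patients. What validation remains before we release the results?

The usual approach is to accept an N-terminal pair with good parallelism as a measure of active protein, but that pair also counts molecules that cannot inhibit. Inhibition requires trimers. Recombinant standards are mostly trimeric, while the main serum form appears to be full-length monomer. Expect an overestimate of more than twofold, which parallelism will not reveal.

The essential change is to use the same monoclonal on both sides. The bead then occupies a monomer's only epitope, so only oligomers bind the reporter.

1. Split one N-terminal clone. Biotinylate one portion for capture on streptavidin beads, and label the other directly with your fluorophore. Keep your existing pair in separate wells to measure total protein.
2. Calibrate with wild-type ANGPTL3 whose trimer content you have checked by mass photometry or blue native PAGE. For intact trimers, divide ng/mL by 190 to obtain nM.
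3. Separate pooled serum on Superdex 200 and measure trimer, total and ANGPTL3/8 in each fraction. Look for one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
4. Repeat with separate spikes of wild type and the trimerisation-defective L124A mutant. Wild type should raise the trimer peak. The mutant should raise the second total peak with little effect on the trimer signal.
5. Confirm the monomer by immunoprecipitation and blue native PAGE, because it elutes earlier than size markers predict.
6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for any signal or change clones.

Use consistently fasted samples, and report trimer, total, their ratio in matching units, and ANGPTL3/8. Tell the nephrologists that larger oligomers also register and that monomer inactivity is inferred from mutants in vitro. Monomer predominance rests on limited healthy material, so measure the ratio in their patients.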